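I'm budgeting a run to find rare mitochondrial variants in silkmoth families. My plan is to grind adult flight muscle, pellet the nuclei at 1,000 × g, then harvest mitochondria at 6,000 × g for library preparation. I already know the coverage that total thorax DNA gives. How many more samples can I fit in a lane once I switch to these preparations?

Any budget assuming a gain would probably leave you short of coverage. The first spin leaves considerable nuclear DNA suspended in moth muscle homogenates, so your proposed harvest may be even less mitochondrial than total DNA. Treat 6,000 × g as a cleanup, transfer the supernatant, and make libraries from what sediments out of it at 13,000 × g. These settings have narrow support, so adjust the cleanup force for the best final mitochondrial-to-nuclear ratio by qPCR with adequate yield. Then let a pilot library set your pooling.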